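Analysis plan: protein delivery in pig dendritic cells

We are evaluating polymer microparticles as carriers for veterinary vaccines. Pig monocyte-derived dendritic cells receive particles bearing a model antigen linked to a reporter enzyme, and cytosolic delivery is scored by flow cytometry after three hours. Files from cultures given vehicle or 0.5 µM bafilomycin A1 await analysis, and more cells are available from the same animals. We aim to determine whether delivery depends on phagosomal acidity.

Unchanged delivery in the existing files will be taken to suggest only that strong acidification is unnecessary, because bafilomycin can spare a pH drop sufficient for escape. Evidence for this is mixed and may not extend to pigs, so we will check directly.

**Acidification.** Matched pHrodo particles will be followed for all three hours in live cells, including untreated cultures, with external particles excluded. The residual response will be (drug signal − initial signal)/(vehicle signal − initial signal). This fraction will not be reported as a pH.

**Primary comparison.** Vehicle, bafilomycin and ammonium chloride will run in parallel. The base will remain present at the lowest concentration that flattens the probe signal, subject to a reporter interference check.

**Sensitivity.** A cargo titration at fixed total protein, scored in single-particle cells, will define the detectable reduction.

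**Decision rules.** Delivery surviving both agents with verified neutralisation will make acidification dispensable within that limit. Inhibition by both will support a requirement. Inhibition by the base alone, with residual acidity under bafilomycin, will suggest a role for mild acidification, with swelling and trafficking changes as alternative explanations.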